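Triethylamine is added to peptides to adjust their pH before mass spectrometry. Even a fresh bottle, however, can hold traces of an aldehyde that attaches to one end of the peptide. Part of the sample becomes a heavier molecule, easily misidentified, and less of the original remains.

Synthetic chemists meet something similar when they remove a protecting group with hydrochloric acid. A very electron-rich ring may also lose its bromine or exchange it for chlorine, probably because acid lets bromination run backwards. The chlorinated impurity can slip past a routine proton NMR spectrum.

In each case, a bottle chosen for one reaction delivers two. Now consider a lipid laboratory.

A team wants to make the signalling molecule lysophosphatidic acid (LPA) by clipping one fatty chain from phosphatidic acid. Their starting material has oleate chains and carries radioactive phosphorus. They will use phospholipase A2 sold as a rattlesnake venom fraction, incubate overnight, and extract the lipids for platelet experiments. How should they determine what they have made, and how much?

An enzyme isolated from venom may bring active companions, just as the amine brings its aldehyde. And the obvious test, following radioactivity, has a blind spot as NMR does, since it misses any lipid without phosphorus.

Commercial enzyme from bee venom can indeed strip phosphate from newly made LPA, probably through a contaminating phosphatase, leaving unlabelled monoglyceride. The starting material disappears and one radioactive spot remains, yet there is less LPA, and more besides, than that picture suggests. Whether the rattlesnake product does this needs testing.

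The team should run a small digest beside an enzyme-free tube and check the watery layer, by chromatography, for free radioactive phosphate. They should also separate the neutral lipids on a thin-layer plate, beside a monoglyceride standard, and reveal them with the dye primuline. If monoglyceride builds up, they should digest more briefly or buy purer enzyme, then isolate the LPA and measure it by phosphate assay.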